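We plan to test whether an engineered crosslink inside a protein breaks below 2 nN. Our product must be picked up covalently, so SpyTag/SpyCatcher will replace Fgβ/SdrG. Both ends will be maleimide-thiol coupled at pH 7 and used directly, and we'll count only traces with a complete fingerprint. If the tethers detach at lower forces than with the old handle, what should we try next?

Nonspecific sticking would be the usual suspect, but your fingerprint requirement largely excludes it.

Notice that your attachments will no longer get any rehearsal. Links that strengthen under survivable loads can look excellent in a repeated test, yet give way early when their first load is also their last.

Your anchors may thus fail before the crosslink is challenged, and optimising the Spy reaction wouldn't help.

Covalent pickup can lower the force ceiling because, probably, only repeated reversible pulls give maleimide rings much chance to hydrolyse into their stronger, open form. Try opening them beforehand with mildly alkaline buffer after conjugation, on both tip and surface. This is unproven here and may destabilise your protein, so recheck the fingerprint. Compare treated and untreated anchors on the same construct at matched loading rates. Higher forces would implicate the closed ring, while no change would suggest incomplete hydrolysis or another weak link.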